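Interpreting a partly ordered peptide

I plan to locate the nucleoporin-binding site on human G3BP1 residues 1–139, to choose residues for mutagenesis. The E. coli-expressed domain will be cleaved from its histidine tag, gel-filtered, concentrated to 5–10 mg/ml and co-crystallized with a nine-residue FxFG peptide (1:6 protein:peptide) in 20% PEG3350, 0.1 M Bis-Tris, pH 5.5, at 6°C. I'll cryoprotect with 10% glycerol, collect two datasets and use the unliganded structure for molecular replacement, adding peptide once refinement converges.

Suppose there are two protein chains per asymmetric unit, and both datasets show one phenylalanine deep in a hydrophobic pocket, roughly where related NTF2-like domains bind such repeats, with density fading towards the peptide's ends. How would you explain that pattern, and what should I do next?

Let's start with what density measures: electrons averaged over many unit cells. A buried phenylalanine holds one position and shows clearly, while mobile ends smear out. With no peptide bound, we'd see water or an isolated blob of glycerol, PEG or buffer. Those could mimic a ring, but hardly one joined to backbone. Since we add the peptide last, its initial difference density also carries little model bias.

Could the crystal have created the site? Packing or pH 5.5 would have to drive phenylalanine into a pocket unused in solution, which happens to be where related domains bind these repeats. That is unlikely. Lattice contacts could more easily influence the flanking residues or block one chain's pocket. Both datasets probably share that packing, so we should inspect the symmetry mates.

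We're most likely seeing the real binding site, with one phenylalanine anchoring an otherwise flexible peptide. Next we calculate an omit map, compare both chains and build only supported residues, leaving open which phenylalanine is buried if the register is ambiguous. Then we mutate pocket-lining residues that contact the ring, include a distant surface mutation as a control, confirm that the mutants still fold and dimerize, and measure binding in solution near neutral pH.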